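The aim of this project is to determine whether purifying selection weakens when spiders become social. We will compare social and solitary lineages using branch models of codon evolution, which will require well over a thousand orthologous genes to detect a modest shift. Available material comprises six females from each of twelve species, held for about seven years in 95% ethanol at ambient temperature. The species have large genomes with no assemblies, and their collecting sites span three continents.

Codon alignments will come from transcriptomes of the stored females. Such material can retain enough RNA for thousands of shared genes, whereas shotgun DNA would be largely noncoding and recollection would take seasons. Keeping vouchers, we will pilot a few specimens, including the oldest, by grinding whole bodies over liquid nitrogen, extracting with TRIzol and glycogen, and sequencing amplified cDNA. Assemblies will be screened for contaminants before ortholog assignment and model fitting. We anticipate BUSCO recovery approaching 90%, possibly including fragments. Because failure rates are unknown, DNA remains the fallback for repeatedly unsuccessful species.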